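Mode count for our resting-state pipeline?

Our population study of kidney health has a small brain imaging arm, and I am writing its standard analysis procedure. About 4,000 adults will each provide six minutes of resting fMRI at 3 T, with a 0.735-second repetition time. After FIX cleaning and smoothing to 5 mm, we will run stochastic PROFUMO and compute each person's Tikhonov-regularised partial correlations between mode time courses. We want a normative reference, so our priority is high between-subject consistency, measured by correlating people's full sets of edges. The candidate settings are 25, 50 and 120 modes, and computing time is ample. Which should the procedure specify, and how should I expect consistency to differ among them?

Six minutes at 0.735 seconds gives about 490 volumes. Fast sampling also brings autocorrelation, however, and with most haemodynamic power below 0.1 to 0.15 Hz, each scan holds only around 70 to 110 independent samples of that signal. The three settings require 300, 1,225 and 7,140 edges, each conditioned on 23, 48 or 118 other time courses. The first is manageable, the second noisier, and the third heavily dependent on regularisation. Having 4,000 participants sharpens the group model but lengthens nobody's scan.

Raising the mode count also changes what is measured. What if a broad network contains several signals with different timing? A 25-mode fit must give them one time course, and the poorly represented activity could leak into other modes, producing spurious edges that differ between people. Because PROFUMO permits overlap, a larger fit can retain the network and give those signals their own modes. Meanwhile, group priors and regularisation limit the cost of having few samples.

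Counting samples cannot tell us which effect wins. The answer rests on limited experimental evidence from stochastic PROFUMO on large cohorts, where connectivity tends to become sparser and several times more consistent between about 25 modes and 100 or more, even with short scans. Separation of merged signals is the likely explanation, although shrinkage towards the group may contribute. A 25-mode fit alongside would show the gain in these data.

Specify 120 modes. Expect consistency to be substantially higher than at 25, with 50 probably between them. Since extra modes risk being eliminated, confirm that they remain non-empty and non-artefactual, and use the 25-mode reference to measure the improvement.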